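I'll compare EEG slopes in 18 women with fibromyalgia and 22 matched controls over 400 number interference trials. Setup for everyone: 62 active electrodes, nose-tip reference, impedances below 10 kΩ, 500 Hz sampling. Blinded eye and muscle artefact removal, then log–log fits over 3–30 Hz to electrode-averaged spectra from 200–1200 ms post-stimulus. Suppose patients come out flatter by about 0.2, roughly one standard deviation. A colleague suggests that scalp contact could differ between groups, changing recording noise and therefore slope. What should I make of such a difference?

I should take it as a real group difference in the task EEG spectrum, with patients having relatively more power towards the upper end of the range. Scalp contact is very unlikely to explain it. With 18 and 22 participants, a difference of one standard deviation has a rough 95% interval of 0.35 to 1.65 standard deviations, so its direction is clearer than its size.

My colleague's mechanism points the right way, because an added flat noise floor would flatten a falling spectrum. The amount is the problem. The fit spans one decade, so a slope change of 0.2 needs roughly 60% more power at 30 Hz relative to 3 Hz. Thermal noise from a 10 kΩ contact is roughly 0.0002 µV²/Hz, whereas scalp EEG near 30 Hz is typically of the order of 0.1 µV²/Hz or more. Even allowing for contact noise several times the thermal minimum, it falls far short.

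Both groups also meet the same impedance limit, and active electrodes reduce sensitivity to the remaining variation. The fitted band lies above most slow electrode drift and below mains frequency, while eye and muscle artefacts are removed blind to group.

I would report that women with fibromyalgia show a 3–30 Hz slope about 0.2 flatter than matched controls during this task, giving the confidence interval alongside it.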